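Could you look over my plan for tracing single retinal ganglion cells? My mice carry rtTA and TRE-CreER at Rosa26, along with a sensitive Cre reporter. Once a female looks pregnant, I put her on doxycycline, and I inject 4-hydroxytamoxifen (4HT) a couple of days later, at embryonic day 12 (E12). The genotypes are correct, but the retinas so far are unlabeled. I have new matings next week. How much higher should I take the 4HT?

Change the doxycycline start first. A Tet-responsive promoter left idle in the early embryo can lose inducibility, probably through epigenetic silencing, and extra 4HT cannot activate CreER that was never made. Check plugs daily and begin doxycycline at E2–E4, since visible pregnancy comes too late. Try 1 mg/mL in drinking water from E3 until a day after your E12 injection, then titrate 4HT on that fixed schedule. Starting at conception risks recombination without 4HT. The window rests on limited evidence, so confirm it alongside a litter on your old schedule.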